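A gel shift is supposed to tell me how much SpyCatcher protein had bonded to its partner, SpyTag, at a chosen moment. I read that leftover partners can apparently keep joining in storage even after boiling in detergent, possibly because SpyCatcher refolds. Coupling then reads high.

Golgi-Cox staining reveals neurons by soaking brain in metal salts for weeks. Unfixed, thawed human tissue digests itself in the warm, probably before the stain arrives, so few neurons show. In both methods, the specimen goes on changing after I would have thought it captured.

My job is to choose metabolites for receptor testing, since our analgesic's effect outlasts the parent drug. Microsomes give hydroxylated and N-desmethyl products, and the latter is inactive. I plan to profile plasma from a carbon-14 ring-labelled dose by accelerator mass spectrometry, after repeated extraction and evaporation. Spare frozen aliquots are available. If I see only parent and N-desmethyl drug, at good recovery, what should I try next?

My samples also face a long interval in which chemistry can continue, draining early forms into later ones. The workup corresponds to the storage and the soak. A hydroxylated metabolite could vanish like the neurons, while N-desmethyl drug accumulates like the bonded protein. If the hydroxyl is on the N-methyl group, losing formaldehyde would do exactly that. I might discard a candidate that really circulates.

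Extracting more plasma would repeat the exposure. Ice helps the brain slabs, but I don't know which of my steps would need cooling.

Lengthy workup can probably erase such a metabolite without losing any label, so I'll examine the spare aliquots first. I'll precipitate protein once in the cold, skip evaporation, and promptly run high-resolution LC-MS alongside the old extract. I'll search at parent plus 15.995 Da and confirm by retention time and fragmentation. Anything found only in the fresh preparation joins my candidates as circulating but unquantified.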